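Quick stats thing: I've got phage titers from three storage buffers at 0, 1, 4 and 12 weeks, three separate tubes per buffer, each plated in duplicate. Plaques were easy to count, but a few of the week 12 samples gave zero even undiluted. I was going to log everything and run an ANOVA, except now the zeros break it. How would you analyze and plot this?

Treat the zeros as below the detection limit, and fit the raw plaque counts with a Poisson or negative binomial mixed model. Its log link gives you the fold changes you wanted while accepting zeros as real observations.

1. Make one row per plate, with buffer, tube ID, week, count and the volume of original sample plated (mL plated times dilution, such as 0.1 × 0.0001).

2. Assuming you resampled the same nine tubes, use glmmTMB in R: count ~ buffer * factor(week) + (1|tube) + (1|tube:week) + offset(log(volume)), with family = poisson. The random effects stop duplicates from counting as independent replicates. If you used fresh tubes at each time, keep only (1|tube).

3. Check residuals with DHARMa, and switch to nbinom2 if they are overdispersed.

4. Use emmeans to compare the loss from week 0 to week 12 between buffers, with Tukey adjustment. Divide estimates by 2.303 for log10 units, and treat borderline p values cautiously with only three tubes each.

If every week 12 plate in one buffer is zero, that estimate will blow up. Report its loss as greater than the starting log titer minus the log detection limit, and leave that group out of the fit.

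For a simpler analysis, pool the duplicates, calculate each tube's log10 loss and run a one-way ANOVA at week 4. You can do the same at week 12 with zeros set to the detection limit, but that understates both loss and variance, so label it approximate. Avoid adding 1 to the titers, which exaggerates the drop.

Plot log10 PFU/mL against week on a true time scale, with one color per buffer, a point per tube and lines through the geometric means. Draw a dashed line at the detection limit, which is 5 PFU/mL for two undiluted 0.1 mL plates. Put the zeros on that line as open symbols, and omit the mean wherever a group includes them.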